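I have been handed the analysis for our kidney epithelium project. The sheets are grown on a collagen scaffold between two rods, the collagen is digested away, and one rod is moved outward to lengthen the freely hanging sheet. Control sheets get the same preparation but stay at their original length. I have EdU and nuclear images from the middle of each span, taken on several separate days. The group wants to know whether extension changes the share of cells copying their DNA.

These images come from cells responding to force through whatever structures carry it. On a coated membrane, that includes matrix adhesions as well as adherens junctions. Stretch can then activate focal adhesion kinase (FAK), whose push toward proliferation can conceal a junctional brake even when adhesions are barely visible. With that setup, I would want FAK inhibited before and during stretch, including in static controls and junction knockdowns.

Our collagen is gone before the rod moves, though, and the imaged cells hang in the middle of the span. They have no substrate to pull on their matrix adhesions. I therefore see no reason to request an inhibitor series.

I will count labeled and total nuclei, divide each extended sheet's EdU fraction by that of its same-day control, and report the mean log ratio with a confidence interval. Each independent preparation counts as one replicate.

Laboratories report different effects of junctional load, including faster proliferation, so I will check the direction in our sheets with a two-sided test. If the ratio sits near one, I will report no detectable change.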